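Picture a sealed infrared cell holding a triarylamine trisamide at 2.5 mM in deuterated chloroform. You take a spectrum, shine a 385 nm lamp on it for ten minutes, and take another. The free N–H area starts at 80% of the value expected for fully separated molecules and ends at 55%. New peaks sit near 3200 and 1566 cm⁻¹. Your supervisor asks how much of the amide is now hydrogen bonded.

Take one minus the remaining fraction, and answer "at most 45%, from about 20%." Why "at most"? Light makes radical cations, and a few percent can change the spectra of several times their number, apparently by forming mixed-valence aggregates with neutral neighbours. So you can't simply subtract them. Your new peaks look like red-shifted amides, but they match those oxidised species. That assignment rests mainly on kinetics, so check it against EPR. Bonding may not have risen at all. To show assembly, you need 3290 and 1655 cm⁻¹ growing beyond a dark control, and scattering that agrees.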